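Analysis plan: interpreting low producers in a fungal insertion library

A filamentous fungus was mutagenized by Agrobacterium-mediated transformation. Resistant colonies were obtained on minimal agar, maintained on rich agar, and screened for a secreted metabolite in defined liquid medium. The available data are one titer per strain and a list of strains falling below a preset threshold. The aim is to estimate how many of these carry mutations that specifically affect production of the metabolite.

Hit lists from growth-dependent screens concentrate mutants that cannot grow in the assay medium. Their share is their library frequency multiplied by their chance of scoring, divided by the overall hit rate. Minimal selection can let them through, perhaps because bacteria and untransformed hyphae feed them, though this remains untested. Counting every hit as specific would therefore risk an overestimate.

We will obtain a bacteria-free, single-spore isolate of each hit on rich agar. Equal numbers of washed spores will be spotted separately on rich, drug-free selection, and screening media, and on several sole carbon sources. After a week, diameter and density relative to the parent will distinguish general defects, carbon utilization defects and candidate auxotrophs, which thrive only on rich medium.

Candidates will be tested with amino acids, vitamins and nucleobases, in pools and then individually, and with ammonium replacing nitrate. We will measure biomass under screening conditions and ask whether supplementation restores both growth and titer. Each class will be counted separately, and gene assignments will require complementation or independent deletion.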